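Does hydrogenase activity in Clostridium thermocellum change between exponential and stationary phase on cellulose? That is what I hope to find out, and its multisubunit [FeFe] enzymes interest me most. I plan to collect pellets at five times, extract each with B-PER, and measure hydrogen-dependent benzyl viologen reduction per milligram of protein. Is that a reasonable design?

Giving every sample the same detergent treatment is customary, but it could leave you comparing remnants of activity. Recombinant Caldanaerobacter HydABCD is roughly forty times less active after B-PER than after protected sonication. Whether your native enzymes suffer too needs checking.

Split a spare pellet between B-PER and sonication in buffer with 1 mM DTT and 2 mM FMN. Protect both with argon and nitrogen-saturated buffers, then run your assay on cleared extracts, including nitrogen controls. Try fresh dithionite separately. If B-PER gives clearly lower rates, use the entire sonication procedure at all five times.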